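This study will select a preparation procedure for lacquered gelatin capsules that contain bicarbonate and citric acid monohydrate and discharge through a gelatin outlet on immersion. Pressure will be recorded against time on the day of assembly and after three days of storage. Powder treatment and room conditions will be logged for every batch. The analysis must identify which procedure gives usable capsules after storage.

The usual first choice would be to dry the acid and select whichever batch changes least. That can reward consistently weak capsules. Drying removes water that helps generate gas, and the wet outlet appears to weaken during the delay, so over half the burst pressure may be lost.

We will therefore compare absolute burst pressure with the requirement and plot it against burst time to check this explanation. The primary candidate will use undried acid, assembled and foil-sealed at 15–19% relative humidity. Any dried-acid candidate will also receive an enteric covering to protect its outlet while pressure builds in gastric fluid.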